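A dish of gene-edited T cells can shine with green fluorescent protein while containing almost none of the protein that the edit should restore. The green reporter has its own promoter, which possibly silences the one driving the repair. It faithfully shows that the DNA is present, but presence is only the first condition for working.

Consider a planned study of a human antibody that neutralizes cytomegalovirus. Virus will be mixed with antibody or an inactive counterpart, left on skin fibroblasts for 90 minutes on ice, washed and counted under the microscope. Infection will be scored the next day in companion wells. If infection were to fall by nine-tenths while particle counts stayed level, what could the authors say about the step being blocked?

They would hold a measure of presence, and such measures flatter any process with more left to do. The visible particle corresponds to the green cell, and stable attachment to the restored protein. The mechanisms differ, but the overstatement runs the same way. Chilled virus is probably mostly tethered to surface sugars, so announcing that the antibody acts after attachment could conceal a substantial effect on attachment itself.

The authors could say only that the antibody neutralizes without reducing binding on ice. An inhibitor with that profile can halve the particles that cells retain at 37°C, though the evidence is limited to one. To say more, they should expose cells at 37°C for 20 minutes, continue for 100 minutes in medium with the same antibody, and count all particles, internal ones included. Separate capsid and envelope labels would reveal what fraction has penetrated. Half the particles with an unchanged fraction would suggest an attachment defect, whereas a full count with a reduced fraction would support a penetration block.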